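A molecule can be present in a cell and still be missing from the compartment where it is useful. Cultured locust neurons admit several common calcium dyes, then pump them out or shut them in internal compartments. Little remains to report on the cytosol, and responsive neurons look sickly or desensitised.

Guide RNAs for the RNA-targeting enzyme Cas13 end up misplaced by another route. When transcribed from a U6 promoter, most never leave the nucleus, so sound sequences score badly against cytoplasmic targets. The mechanisms differ, but in both cases successful supply conceals a shortage where it counts.

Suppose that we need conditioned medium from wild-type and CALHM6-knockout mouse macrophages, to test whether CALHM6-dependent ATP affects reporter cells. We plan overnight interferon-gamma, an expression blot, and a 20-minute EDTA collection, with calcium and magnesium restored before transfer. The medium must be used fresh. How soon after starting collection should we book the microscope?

This timetable treats expressed protein as available protein, and anything still in storage will add nothing to the sample. CALHM6 is needed at the surface, as the dye and guide are needed in the cytosol, but it probably stays intracellular until recruited. Both media would contain similar ATP, and we might wrongly decide that CALHM6 sends no signal.

The quick calcium withdrawal used for CALHM1 produces no detectable CALHM6-dependent release, even after induction. Book for a little over three hours after the start, and collect this way.

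1. Keep resting macrophages in normal calcium-containing medium.
2. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which protects released ATP.
3. Prepare inhibitor-only wells, plus cell-free medium with all three additives to control for carryover.
4. Leave everything for three hours at 37°C without changing medium, then harvest and check an aliquot for ATP.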